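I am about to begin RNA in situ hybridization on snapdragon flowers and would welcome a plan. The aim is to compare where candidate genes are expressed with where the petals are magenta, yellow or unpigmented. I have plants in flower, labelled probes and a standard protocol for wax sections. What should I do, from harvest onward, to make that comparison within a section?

The words "within a section" are the important ones, because they mean you need a colour record of the very slice you probe. You may get a chance to make one. Anthocyanins and aurone glycosides are soluble vacuolar pigments, so it is natural to write them off at fixation. In snapdragon, though, their colours can last into wax sections and then be lost during dewaxing and in situ processing. Following a standard protocol without a pause could erase them before you notice.

Photograph the fresh flowers for their overall pattern, then fix and embed as usual. Cut sections that take in more than one colour region. Now stop, put the slides under the microscope with the wax intact, and photograph any colour. Unlike the curved petal in your first pictures, these images contain the cells that will meet the probe. Note which section each one shows. Then dewax, hybridize, develop the signal, and relocate those sections for comparison.

Before you depend on a precise colour boundary, cut a spare flower in two along the midline. Section one half by hand while fresh, and process the other to wax sections. Without dewaxing, compare the start and end of the colour at mirror-image positions, faint areas included, taking thickness and shrinkage into account.

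You might ask whether success is guaranteed. It isn't, since the evidence for colour surviving and later vanishing is slight. Faint pigment could also leach out before you look, and the two-halves comparison is a suggested way to detect that, which could come out either way. What is dependable is that a labelled photograph keeps any colour you do see available as a guide, whatever later happens to the slide. Build that pause into your protocol from the first batch.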